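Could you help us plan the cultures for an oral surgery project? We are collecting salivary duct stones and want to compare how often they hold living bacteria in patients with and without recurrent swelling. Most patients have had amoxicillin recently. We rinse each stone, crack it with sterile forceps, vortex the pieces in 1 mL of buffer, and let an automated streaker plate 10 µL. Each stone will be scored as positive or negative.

Reduce each stone to a slurry by bead beating before it reaches the streaker. Use a reinforced tube, metal beads and 1 mL of buffer, starting with one 15-second cycle at about 8,000 rpm. Your detection limit is about 100 CFU/mL, and a stone with few survivors can fall below it if they stay locked in cracked pieces. Both groups would then contain false negatives. A single short cycle appears to release more cells than it destroys, but the evidence is limited and comes from kidney stones. Try both preparations on equal-weight portions first, and count which one alone gives growth.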